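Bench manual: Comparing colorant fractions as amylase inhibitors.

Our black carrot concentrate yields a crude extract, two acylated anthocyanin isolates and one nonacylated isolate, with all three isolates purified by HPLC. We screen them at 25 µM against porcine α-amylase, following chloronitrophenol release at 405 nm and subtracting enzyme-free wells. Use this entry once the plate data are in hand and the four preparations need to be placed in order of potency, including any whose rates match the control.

Do not label any preparation inactive from this plate. Black carrot material, even after HPLC, can inflate apparent product release enough to erase the roughly 10–25% inhibition expected at this dose. Enzyme-free wells do not correct this. The deciding measurement is the calorimetry in steps 3–7.

1. Mark rates that overlap the control as inconclusive, and treat faster rates as a warning, because either may conceal inhibition.
2. Equilibrate preparations at assay pH for an hour, staying at or below about 50 µM to limit background color. Run product standard curves with and without each preparation at matched pH. If slopes differ, convert rates with the matching slope. This tests the unproven idea that co-purified compounds enhance product absorbance, and it is not a validated remedy.
3. Load an isothermal titration calorimeter with about 1 mM substrate, with or without 100 µM inhibitor, and equilibrate at 37 °C. Heat reports the rate regardless of color.
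4. Inject enzyme once, to about 5 nM, and record baseline-corrected power P(t) until it returns to baseline. Choose an enzyme amount that lets inhibited runs finish, because the calculation needs the full heat.
5. Integrate power to obtain cumulative heat Q(t) and total heat Qtot. With starting substrate S0, calculate v = S0 × P(t)/Qtot and S = S0 × (1 − Q(t)/Qtot).
6. Plot v against S to compare rates at equal substrate. Inhibitors lower initial power and prolong the reaction. Confirm that total heat stays near the control's.
7. Compare all preparations and a commercial reference inhibitor at equal concentrations, then repeat at 25 µM to separate interference from a dose effect. If only calorimetry shows inhibition there, rank by calorimetry.
8. Report the order without constants or mechanisms, which need a fuller dose series. Some nulls may be real, and acylation need not improve potency.

Findings from other labs are mixed, so this behavior may not be universal. Verify your preparation's anthocyanin concentration and run it beside cyanidin-3-glucoside with the same enzyme, substrate and pH.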